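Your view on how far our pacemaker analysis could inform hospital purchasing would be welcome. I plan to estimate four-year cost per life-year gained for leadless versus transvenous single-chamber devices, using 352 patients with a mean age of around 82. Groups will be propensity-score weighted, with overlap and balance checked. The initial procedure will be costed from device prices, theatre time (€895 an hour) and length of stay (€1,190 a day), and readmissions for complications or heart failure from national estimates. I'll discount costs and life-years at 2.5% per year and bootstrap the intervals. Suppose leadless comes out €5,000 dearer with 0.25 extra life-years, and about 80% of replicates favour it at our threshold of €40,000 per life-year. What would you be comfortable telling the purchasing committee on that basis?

Let's put the arithmetic up first. We divide €5,000 by 0.25 and get €20,000 per life-year. At our threshold, the survival gain is worth €10,000, leaving a net monetary benefit of €5,000. To reverse the decision, we need the extra cost to double or the gain to fall below 0.125 years, about six and a half weeks.

Could discounting do that? It matters most when we pay now for benefits decades away. Here, even a year-four benefit keeps about 91% of its value at 2.5%, and 82% at 5%. Using anything from zero to 5% would move our ratio by roughly 10% at most, so we can set that aside.

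Next we ask what these methods were built for. Bootstrapped cost-effectiveness analysis grew up around randomized trials, where groups are comparable by design. Propensity weighting supplies that property only if the prognostic reasons for choosing a device are recorded. In 82-year-olds, these include frailty, renal disease and infection risk. Three months is a large gain to explain through avoided lead and pocket complications alone, so selection could contribute, and the bootstrap would not show it. However, leadless devices often go to sicker patients, which would work against them. We would need a hidden advantage of roughly 15 to 20% in mortality hazard, remaining after weighting, to halve the gain. That is possible, but nothing given points to it, so we should show it as a sensitivity analysis.

We can tell the committee that, for patients like these over four years, leadless pacing is probably cost-effective, at about €20,000 per life-year, with about an 80% probability of meeting the threshold, assuming adequate adjustment. That supports purchasing for comparable patients, with outcome review. We should add that the evidence is observational, one replicate in five favours transvenous devices, and adoption costs about €500,000 more per 100 patients.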